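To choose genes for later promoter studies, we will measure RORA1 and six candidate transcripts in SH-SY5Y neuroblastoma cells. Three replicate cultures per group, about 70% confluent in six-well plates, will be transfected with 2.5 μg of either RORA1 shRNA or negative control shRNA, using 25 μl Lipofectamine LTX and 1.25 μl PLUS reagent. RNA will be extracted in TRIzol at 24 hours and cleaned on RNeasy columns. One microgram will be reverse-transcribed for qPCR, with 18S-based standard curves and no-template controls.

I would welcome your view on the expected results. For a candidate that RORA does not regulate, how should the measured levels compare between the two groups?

Plasmid knockdown with qPCR readout was established largely in readily transfected, dividing cell lines. It relies on enough cells taking up DNA, on both groups tolerating the treatment similarly, and on a stable reference RNA. SH-SY5Y cells are harder to transfect, but incomplete uptake would dilute real effects without creating a difference in an unregulated gene.

The main concern is that the RORA1 shRNA might lower messenger RNAs generally, making every candidate look like a target. The lipid dose is high and may stress these cells, and abundant, long-lived 18S RNA would not track a general loss of messenger RNA. However, both groups receive the same lipid, the same amount of DNA and a hairpin, so delivery stress and loading of the silencing machinery should largely cancel. To mislead, the RORA1 hairpin would have to be substantially more toxic than the control within 24 hours. If roughly half the cells were transfected, an apparent 25% fall would require messenger RNA to halve in those cells. Nothing here suggests an effect that large. A chance seed match could repress an individual candidate, but that is a sequence-specific exception.

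A candidate that RORA does not regulate should therefore show about the same 18S-normalized level in both groups, giving a knockdown-to-control ratio near 1 within culture-to-culture scatter. RORA1 itself should fall. An unchanged candidate is informative only if that knockdown is evident, and a true target with a long-lived transcript may also have changed little by 24 hours.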